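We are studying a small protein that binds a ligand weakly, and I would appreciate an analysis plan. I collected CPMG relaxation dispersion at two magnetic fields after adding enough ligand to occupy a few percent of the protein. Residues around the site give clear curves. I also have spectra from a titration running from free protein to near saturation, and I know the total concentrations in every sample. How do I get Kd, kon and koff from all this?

The bound population that a dispersion fit returns depends on what it assumes about bound-state relaxation. The usual fit gives both states the same R2, yet even a small, weak ligand can exchange among bound conformations and raise the bound R2 far beyond what its mass suggests. The fit responds by lowering the population, which inflates Kd while the curves and shift differences still look right. A tenfold error is possible, but the evidence is too limited to call that typical.

1. Examine your last titration spectra for binding-site peaks that stay weak, allowing for remaining free-bound broadening. These suggest exchange within the complex, especially if they recover on warming.

2. Obtain Kd from fast-exchanging titration peaks or full lineshape analysis, under the conditions of the dispersion sample.

3. Calculate pB = [S − √(S² − 4PL)]/(2P), where P and L are total site and ligand concentrations and S = P + L + Kd. Hold this bound fraction fixed.

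4. Fit both fields with the Bloch-McConnell equations, letting free and bound R2 vary separately for each residue and field. Use one shared kex and one |Δω| in ppm per residue. Fixing pB and releasing the bound R2 are the changes that matter most.

5. Compute koff = (1 − pB)kex and kon = koff/Kd. Refit across the uncertainties in Kd, P and L.

6. Run the conventional fit as well, and compare its Kd, (1 − pB)(L/pB − P), with the titration value to see whether your system is affected. Report both off-rates, since theory suggests that the conventional kex absorbs the R2 difference.

The constrained fit should match the titration shifts and put large bound R2 values where peaks stayed weak. Expect χ² to be equal or only slightly better. Its agreement with the titration Kd is imposed and proves nothing, and its bound R2 values can also absorb concentration errors. If bound peaks are sharp and the conventional Kd matches the titration, equal R2 values remain reasonable.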